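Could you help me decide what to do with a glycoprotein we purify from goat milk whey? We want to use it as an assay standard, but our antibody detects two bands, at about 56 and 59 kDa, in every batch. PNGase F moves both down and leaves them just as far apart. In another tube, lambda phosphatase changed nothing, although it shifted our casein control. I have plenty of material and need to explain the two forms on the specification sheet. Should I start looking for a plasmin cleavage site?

Most people would map the cleavage next, since both enzymes seem to have been given a fair chance. However, your phosphatase has only met the glycosylated protein. Glycans may hide a small shift, or glycans or folding may shield the phosphate. Casein proves enzyme activity without excluding either problem.

Denature one batch, counter the SDS with nonionic detergent, and divide it into mock, phosphatase, PNGase F, and double digests. Deglycosylate first, then add phosphatase and its manganese cofactor. Match all buffers and incubations, including protease inhibitors but no phosphatase inhibitors.

Run all four together, and concentrate on PNGase F alone against the double digest. If two bands become one with roughly their combined signal, phosphorylation probably separates your forms. Repeat with inactivated phosphatase, which should leave the pair intact. If the pair survives complete digestion with both enzymes, pursue cleavage or O-glycans, bearing in mind that some phosphate resists removal.

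Evidence for this false negative is limited, so let those lanes decide whether it applies to your protein.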